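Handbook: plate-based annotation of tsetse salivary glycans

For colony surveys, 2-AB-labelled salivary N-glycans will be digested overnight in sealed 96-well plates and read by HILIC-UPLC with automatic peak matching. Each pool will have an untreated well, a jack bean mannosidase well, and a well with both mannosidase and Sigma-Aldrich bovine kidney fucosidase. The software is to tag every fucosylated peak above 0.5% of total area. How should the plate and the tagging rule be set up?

1. Have the software tag peaks lost only in the two-enzyme well as "pending". Minor tsetse glycans that end in GlcNAc and lack fucose partly resist mannosidase but disappear with this pairing. A rule based on disappearance would repeat that miscall across the plate.
2. Add a fourth well per pool with Streptococcus pneumoniae β-N-acetylglucosaminidase as the sole enzyme, so that its effect can be read separately. Run 10 μL reactions in 50 mM sodium acetate for 16 hours at 37°C.
3. Match that well against the untreated one. A pending peak that drops out earns the tag "terminal GlcNAc", as this is the residue the enzyme removes.
4. Reserve undigested material for mass spectrometry and import a composition for every pending peak. Fucose is worth 146 Da and GlcNAc 203 Da. The fourth well cannot replace this step, because both residues can occur on one glycan.
5. Make composition the deciding field, since it is independent of the digests. Convert "pending" to "fucosylated" only when that field includes fucose.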